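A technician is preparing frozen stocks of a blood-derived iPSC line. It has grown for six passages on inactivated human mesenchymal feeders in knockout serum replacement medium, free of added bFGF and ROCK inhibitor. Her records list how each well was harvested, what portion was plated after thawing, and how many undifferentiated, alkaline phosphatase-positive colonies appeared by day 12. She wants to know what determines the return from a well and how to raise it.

Suppose a harvested well releases N particles, each with probability p of surviving and founding a colony. Its yield is Y = Np. Plating a fraction f gives an expected count C = fNp, so Y is estimated as mean C divided by f.

A well of M cells provides M single cells, or M/k clumps of k cells each. An intact clump founds at most one colony. Single cells therefore win whenever p(single) > p(clump)/k. Choosing clumps because they survive better overlooks that divisor.

This plausibly explains why Accutase single cells can outyield collagenase clumps on these feeders. Added bFGF reduces p(single) here, eroding the advantage. Other culture systems have different probabilities and may reverse the inequality.

She should therefore dissociate with Accutase at 37°C for about nine minutes, dilute, strain, pellet, and freeze one well per vial in DMSO medium. Recovery should use fresh mesenchymal feeders with no bFGF at any stage.

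Neither probability is well established, so she should measure Y for both harvests from matched wells, plated in triplicate. Yield says nothing about abnormal clones, so karyotype and pluripotency need separate checks.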